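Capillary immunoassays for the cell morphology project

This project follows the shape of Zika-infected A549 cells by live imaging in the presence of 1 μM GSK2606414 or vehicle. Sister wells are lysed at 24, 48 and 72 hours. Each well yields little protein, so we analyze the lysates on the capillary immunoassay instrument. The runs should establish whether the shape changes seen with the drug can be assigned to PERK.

1. Load mock and infected samples, with and without drug, from every harvest. In these cells the drug can spare phospho-IRE1α at 24 hours yet partly suppress it at 48 and 72, so an early run overstates selectivity on any instrument.

2. Assign capillaries to PERK, phospho-IRE1α, total IRE1α and a loading control. ATF4 and spliced XBP1 cannot substitute, because they fade while the sensors remain phosphorylated.

3. Include thapsigargin with and without drug to confirm that the instrument resolves PERK's mobility shift, since its loss demonstrates inhibition.

4. Divide phospho-IRE1α peak area by total IRE1α area to obtain R. Percent inhibition is 100 × (1 − R with drug / R with vehicle). Review totals too, because protein loss inflates R.

5. Test paired log ratios from at least three independent experiments, since the expected pattern rests on limited evidence.

6. Titrate at an affected time, reading both sensors, because a selective dose may not exist. If they fall together, report both and test the shape change with PERK depletion.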